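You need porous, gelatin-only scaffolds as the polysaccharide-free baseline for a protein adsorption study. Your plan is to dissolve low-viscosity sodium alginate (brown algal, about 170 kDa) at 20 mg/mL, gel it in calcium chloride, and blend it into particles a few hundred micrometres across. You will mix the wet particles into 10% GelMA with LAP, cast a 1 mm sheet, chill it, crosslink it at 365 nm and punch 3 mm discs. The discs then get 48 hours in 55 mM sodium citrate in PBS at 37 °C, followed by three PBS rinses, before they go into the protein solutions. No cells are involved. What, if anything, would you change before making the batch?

Start with what each step removes. Citrate takes calcium from the alginate, the particles liquefy, and cavities remain in the crosslinked GelMA. With discs only a millimetre thick and two days of soaking, the natural conclusion is that the plan is ready.

There is little to fear in forming the scaffold. Alginate absorbs weakly at 365 nm, so the sheet should cure throughout. Citrate is small and should reach every particle within hours. Calcium phosphate deposits are unlikely with so much chelator present, and properly crosslinked GelMA should survive at 37 °C.

But imagine that the discs look beautifully porous and still give a misleading baseline. The likeliest explanation is that the alginate dissolved without leaving. Citrate separates the chains but does not shorten them. At 170 kDa, each is a stiff, charged coil tens of nanometres across, comparable to or larger than the expected mesh of 10% GelMA. Pores that open to the surface can drain, but enclosed ones can empty only through that mesh, and nothing in your plan ensures that they connect. Results differ between laboratories, however, on whether chains this long stay trapped in GelMA.

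Would the remainder matter? If particles occupy a third of the volume, you start with about one part alginate to ten parts GelMA by dry mass. Even partial retention leaves a substantial polyanion that could bind positively charged proteins and exclude negative ones. Longer rinsing would help slowly, while alginate lyase would introduce another protein into an adsorption experiment.

I would therefore replace the alginate with particles of chilled, unmodified gelatin of the same size and type as your GelMA's parent material, then leach them in PBS at 37 °C. Anything left behind is then gelatin. Take care to mix with the GelMA cooled until only just fluid and to chill immediately, so the particles do not melt, and section one leached disc to confirm that the pores formed. I cannot say how much alginate your original discs would retain, but I am confident that the risk justifies changing the porogen.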